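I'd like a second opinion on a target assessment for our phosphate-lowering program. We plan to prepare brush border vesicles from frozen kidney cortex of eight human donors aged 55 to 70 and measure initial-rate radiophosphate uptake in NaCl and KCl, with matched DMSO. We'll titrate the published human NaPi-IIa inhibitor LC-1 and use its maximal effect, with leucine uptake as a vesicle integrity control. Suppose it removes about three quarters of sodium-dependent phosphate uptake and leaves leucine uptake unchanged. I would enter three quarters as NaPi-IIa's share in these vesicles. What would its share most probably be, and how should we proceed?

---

Subtracting uptake in KCl removes the sodium-independent component, and matched DMSO covers the vehicle. Unchanged leucine uptake argues against leaky vesicles or a collapsed sodium gradient. Donor age and freezing could alter the transporter mix, but you are only claiming a share in these vesicles, so neither undermines the entry.

The harder step is treating everything LC-1 removes as NaPi-IIa. These membranes also carry NaPi-IIc and probably PiT-2, and blocking either would leave leucine untouched. NaPi-IIc concerns me most because it is a close relative, and publication as a NaPi-IIa inhibitor doesn't establish that a compound spares it. I don't know LC-1's selectivity against human NaPi-IIc. Your maximal effect comes from the concentrations where selectivity is weakest, and even a smooth curve with a clean plateau could hide two transporters with similar sensitivity.

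Could NaPi-IIc be too minor to matter? In adult mice that would be reasonable, but people lacking it develop hereditary hypophosphatemic rickets with hypercalciuria, and their phosphate wasting can persist in adulthood. I therefore wouldn't assume it is negligible in your donors. Nor does the resistant quarter show that it was spared, since that could be PiT activity.

Assuming LC-1 fully blocks NaPi-IIa, three quarters is a ceiling, and I think the true share is more likely than not lower. Around half is plausible, but that is a guess these data cannot test.

I'd run the vesicles and record three quarters as the LC-1-sensitive fraction. Before assigning it, titrate LC-1 against human NaPi-IIa, NaPi-IIc and PiT-2 expressed separately, at your assay's pH, sodium and phosphate. Then take the share from a concentration that blocks only NaPi-IIa or, if none exists, from an inhibitor that passes that test.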